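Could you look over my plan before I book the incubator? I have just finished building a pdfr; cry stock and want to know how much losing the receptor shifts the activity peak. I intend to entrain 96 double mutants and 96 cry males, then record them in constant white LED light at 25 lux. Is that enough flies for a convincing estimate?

You have enough flies, but divide each genotype into groups of 32 at roughly 30, 300 and 1,000 lux. Without both CRY and PDF signaling, activity timing varies with brightness, although cry controls stay nearly fixed. Your dim setting could produce a repeatable delay of several hours that vanishes under stronger lamps.

Measure the light at the tubes, log the LED type, and match temperature and entrainment. Collect nine days for period and rhythmicity, but use each fly's fitted cosine peak on the second day for phase, since the double mutants lose their rhythm after four or five cycles. Their shorter period will already contribute some drift.

For each setting, calculate d as the mutant circular mean minus the control circular mean, then use ((d + 12) mod 24) − 12. Bootstrap individuals to see whether this value differs among settings, and confirm it with a second series. Say that receptor loss delays activity only if the delay survives at all three. Otherwise, report each estimate with its light level.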